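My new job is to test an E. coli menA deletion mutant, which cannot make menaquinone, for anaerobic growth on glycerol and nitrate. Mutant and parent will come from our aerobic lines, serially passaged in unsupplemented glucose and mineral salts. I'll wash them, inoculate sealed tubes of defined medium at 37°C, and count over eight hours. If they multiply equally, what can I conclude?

A short assay straight after a medium change makes me ask what the cells bring with them, since earlier nourishment can sustain performance after it is withdrawn. Listeria menaquinone mutants from rich broth multiply normally in macrophages for hours, even though they look deficient in the broth. They probably run on acquired cofactor, so interpreting their growth takes a limiting preculture and an add-back control.

But a store needs a source. My mutant can't make menaquinone, and glucose and salts provide none. Anything from an ancestral broth culture has been diluted away by passaging, while the cells respired with ubiquinone. There is nothing to deplete.

Equal multiplication would therefore mean that menaquinone synthesis is dispensable under these conditions over this period. I'll use the cultures as they are, and compare doublings as log2(final count/initial count).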